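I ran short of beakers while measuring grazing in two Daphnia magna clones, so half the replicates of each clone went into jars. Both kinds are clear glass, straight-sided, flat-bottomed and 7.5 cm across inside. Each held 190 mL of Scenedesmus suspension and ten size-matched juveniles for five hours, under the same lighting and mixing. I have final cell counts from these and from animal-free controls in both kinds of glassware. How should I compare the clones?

Calculate clearance for each vessel in the usual way, and use the jars and beakers together. The formula is V × ln(Cc/Cg)/(Nt), where Cc is the mean final density in the corresponding controls and Cg is the final density in the grazed vessel. With 190 mL, ten animals and five hours, this becomes 3.8 × ln(Cc/Cg) millilitres per animal per hour.

Mixed glassware causes trouble when it changes the ratio of water depth to internal diameter. In a taller, narrower body of water, Daphnia swim more slowly and clear less, even though volume, oxygen and control counts agree. Your containers, however, share a 7.5 cm bore and the same fill. Both hold water about 4.3 cm deep, at a ratio of 0.57, so the animals had the same space to swim in. There is no shape difference to correct and no reason to repeat the assay.

Treat each vessel as one replicate, inspect the spread, and report the difference between clone means with a confidence interval. Include the diameter and water depth in your methods.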